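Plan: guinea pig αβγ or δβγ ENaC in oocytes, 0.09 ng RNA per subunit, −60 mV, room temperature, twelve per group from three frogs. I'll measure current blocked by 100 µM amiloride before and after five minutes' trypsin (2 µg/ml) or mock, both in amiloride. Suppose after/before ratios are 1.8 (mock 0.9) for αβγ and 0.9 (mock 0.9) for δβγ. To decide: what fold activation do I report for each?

Let's begin with the mocks. Both retain 0.9 of their starting current, so we divide each trypsin ratio by 0.9 to remove the drift from time, handling and amiloride exposure.

Could the dose be too low for δβγ? We have the same treatment doubling αβγ current, so trypsin is active in this solution, even with amiloride present. Both channels also contain γ, the main target for activating cleavage. To hide a comparable response, δ would have to slow that cleavage by roughly tenfold or more, since a modest slowing would still leave a partial rise above mock. We see none. A channel that is already mostly open, or whose gating depends little on cleavage, is the likelier explanation. A higher dose would matter for claiming complete protease insensitivity, but it cannot change the value measured at this one.

So we report mock-corrected activation of 2.0-fold for αβγ (1.8/0.9) and 1.0-fold for δβγ (0.9/0.9), describing the latter as no detectable activation by 2 µg/ml trypsin over five minutes.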